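Calcofluor plates are meant to identify yeast mutants that have regained wall chitin, since the dye then inhibits their growth. I read that a moderate dose on rich medium overlooks partial recovery. Buffered synthetic medium brings it out, possibly by boosting chitin, while a higher dose risks false positives.

I've also been reading about touch testing in rats, where filaments of increasing stiffness are pressed against the skin. A feeding rat's chin often needs more force than the paw series offers. Stopping at the usual maximum would record no response from an animal that can feel. In each case, the chosen test conditions make a graded difference look like all or nothing.

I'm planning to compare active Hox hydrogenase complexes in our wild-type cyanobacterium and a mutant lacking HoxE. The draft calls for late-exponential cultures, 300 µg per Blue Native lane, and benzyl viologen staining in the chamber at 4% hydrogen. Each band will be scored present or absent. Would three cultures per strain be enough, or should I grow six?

Repeating a subthreshold test just repeats the negative, as more trials with a feeble filament would. Hydrogen is my applied force, and a complex needing more is the unresponsive chin. If it is hidden in both strains, I'll miss any difference. If it is hidden only in the mutant, I'll report a false assembly defect, with excellent reproducibility. My remedy is closer to stiffer filaments than to changing the yeast medium.

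Chamber gas can leave even one of the strongest Hox bands invisible, probably owing to its low hydrogen pressure. I'll start with three cultures each, plus a full hox deletion control, and seal the gels in anoxic 1 mM benzyl viologen. After flushing with 100% H2 at the vented station, I'll photograph them under that gas until no further bands arrive. Matched chamber gels will be comparisons only. Variation among the pure-hydrogen gels will tell me whether to grow more.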